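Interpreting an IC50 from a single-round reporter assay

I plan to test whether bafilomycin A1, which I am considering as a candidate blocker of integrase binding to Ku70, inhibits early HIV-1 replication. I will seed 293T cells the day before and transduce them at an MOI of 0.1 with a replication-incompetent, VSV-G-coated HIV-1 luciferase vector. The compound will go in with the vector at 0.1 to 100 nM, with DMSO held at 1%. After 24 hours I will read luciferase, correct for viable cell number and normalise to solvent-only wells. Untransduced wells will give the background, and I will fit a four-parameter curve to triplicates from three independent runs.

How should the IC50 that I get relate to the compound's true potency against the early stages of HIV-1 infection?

Luciferase reports every step from entry to expression, so the IC50 will belong to whichever step is most sensitive. VSV-G fuses only after the endosome acidifies, and bafilomycin A1 inhibits the vacuolar ATPase responsible at low nanomolar concentrations. Added with the vector, it will stop particles before integrase reaches the cytoplasm. Native HIV-1 Env uses CD4 and a coreceptor and does not need low pH. This effect could be ignored only if Ku70 binding were blocked at substantially lower concentrations, which nothing here suggests.

Toxicity over 24 hours could also lower the signal, but the viability correction addresses much of that, and it should be minor beside the entry block.

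The likely result is a clean curve with an IC50 of roughly 1 to 10 nM that measures inhibition of VSV-G entry. It will probably greatly overstate potency against early HIV-1 infection, and it cannot be converted into that figure or taken as evidence about Ku70. The measurement should instead use the same vector bearing HIV-1 Env, in cells expressing CD4 and the matching coreceptor, with VSV-G run alongside. Adding the compound about four to six hours after transduction, with raltegravir as a control, would help separate entry from integration.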